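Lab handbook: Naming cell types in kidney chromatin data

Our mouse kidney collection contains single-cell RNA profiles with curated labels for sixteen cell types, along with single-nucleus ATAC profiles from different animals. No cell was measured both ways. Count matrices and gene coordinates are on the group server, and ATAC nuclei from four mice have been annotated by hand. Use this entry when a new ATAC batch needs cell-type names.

1. Integrate the counts with GLUE, leaving the labels out of training. Adding an RNA-label classifier usually brings no gain, and in GLUE it tends to lower accuracy even for shared types.
2. Give each ATAC nucleus the commonest label among its 30 nearest RNA neighbors, because voting afterward cannot disturb the alignment.
3. Test any proposed classifier against this default, since its effect depends on the method. Tune on two annotated mice and compare mean per-type ATAC recall on the other two. Adopt it only if the gain exceeds variation between seeds.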